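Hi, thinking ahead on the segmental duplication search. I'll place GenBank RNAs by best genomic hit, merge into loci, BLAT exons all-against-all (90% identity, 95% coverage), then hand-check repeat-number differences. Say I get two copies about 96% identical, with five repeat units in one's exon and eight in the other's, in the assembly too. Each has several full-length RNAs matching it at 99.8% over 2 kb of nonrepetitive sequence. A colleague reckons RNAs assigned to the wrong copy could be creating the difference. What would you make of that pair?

Best-hit placement works most cleanly for single-copy genes, and it relies on the true locus scoring clearly above any alternative. Recent duplications can violate that assumption when the copies differ by no more than sequencing errors and polymorphism, so the colleague's concern is reasonable in general.

Here, copies that are 96% identical differ at roughly 80 positions over 2 kb, whereas a 99.8% match leaves about four mismatches. Each RNA should therefore fit its own copy far better than the other, on sequence independent of the repeat. Ambiguity would require near identity across that whole stretch, for example through gene conversion, which a glance at the second-best scores would reveal. More decisively, the five and eight units are present in the genomic assembly, and misplacing an RNA cannot alter that sequence.

The assembly itself could have collapsed or expanded a tandem repeat. However, full-length RNAs are independent molecules spanning the exon. If their repeat counts agree with their assigned copies, as the hand-check will show, an assembly error would require the same mistake in several separate sequences, which is very unlikely.

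The pair is best read as two transcribed paralogues with a real difference of three repeat units in the exon, and it should be kept. RNA misassignment does not explain it. Whether one copy gained units or the other lost them would need an outgroup, and whether the counts are fixed in the population would need more individuals.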